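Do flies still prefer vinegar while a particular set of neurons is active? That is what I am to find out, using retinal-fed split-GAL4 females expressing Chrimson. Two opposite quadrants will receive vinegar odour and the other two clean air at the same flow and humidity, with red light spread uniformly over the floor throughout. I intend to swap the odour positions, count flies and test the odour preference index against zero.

Zero is a poor reference when split-GAL4 flies choose between lit and dark quadrants. There, empty split-GAL4 controls favour red light even though empty GAL4 controls do not, and I would measure against empty split-GAL4 carrying the same effector in the same arena.

My flies, though, get equal light wherever they stand. A liking for it cannot pull them into any quadrant, so zero still means no odour preference. I will calculate (flies in vinegar − flies in air) / total, average both arrangements for each group, and test against zero as planned.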